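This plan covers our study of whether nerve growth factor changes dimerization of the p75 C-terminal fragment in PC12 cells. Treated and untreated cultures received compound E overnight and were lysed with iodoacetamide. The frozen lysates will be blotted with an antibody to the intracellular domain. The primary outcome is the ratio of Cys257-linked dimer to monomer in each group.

Ratios will be measured in samples prepared with 1% β-mercaptoethanol in the SDS buffer, with matched heating and incubation times. Leaving reductant out can smear this fragment and deplete its monomer band, probably by trapping protein in aggregates, which could exaggerate our outcome. At 1%, the smear clears while the transmembrane disulfide persists, although the standard 5% may cleave it. Since this dose has only one laboratory's experience behind it, we will first check a spare lysate at 0%, 1% and 5% in separated lanes for a clean monomer and a surviving dimer.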